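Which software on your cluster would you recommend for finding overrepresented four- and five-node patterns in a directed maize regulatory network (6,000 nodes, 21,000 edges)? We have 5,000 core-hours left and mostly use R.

I'd use igraph in R for four nodes and gtrieScanner for five, since igraph's directed motif counting stops at four. I can't confirm what's installed, so check `module avail`, but both can be built in your home directory.

1. Remove self-loops and duplicates, then generate 1,000 random networks in four differently seeded batches using `rewire(g, keeping_degseq(niter = 10 * ecount(g)))`.
2. Run `motifs(g, 4)` on the real and random networks as a job array. Rewiring can leave networks too alike, so check that hits hold across batches and with more swaps.
3. Time five-node counts on the real network and a few random ones first, because transcription factor hubs make counts explode. You can afford about three core-hours each, leaving a reserve.
4. If that's too slow, use FANMOD's sampling mode, again with four runs. It tests concentration (share of subgraphs), which can give different verdicts from counts.

Correct for multiple testing, as there are 199 four-node and 9,364 five-node patterns, and check that hits don't all come from one hub. Call them candidates, since 1,000 networks can't resolve p below about 0.001.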